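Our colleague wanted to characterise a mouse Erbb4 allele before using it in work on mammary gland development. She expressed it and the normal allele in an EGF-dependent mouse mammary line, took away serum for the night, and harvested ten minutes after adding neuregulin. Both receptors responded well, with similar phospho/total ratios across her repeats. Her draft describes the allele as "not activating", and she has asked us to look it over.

The blots are sound, but the conclusion goes beyond them. Activating ERBB4 variants can respond to a short pulse just as wild type does, however tight the repeats. The draft should read "undetermined: comparable to wild type after acute stimulation; prolonged deprivation not tested".

What she chiefly needs is a blot from cells held for days under the deprivation she would use to test growth. For human MCF10A cells, that means eight days without EGF in 10% serum. Support for that timing is slim, and the mechanism is unsettled. She should choose her own duration by following human wild type and the known activator S303F through an EGF withdrawal time course in her mouse line, and picking a day when they clearly differ.

For the main experiment, she should thaw early passages and verify expression, as wild-type receptor can dwindle during long culture even under selection. She should seed both mouse alleles, the human control pair and a vector line thinly in complete medium. A day later, she should wash out EGF, keep serum and the remaining supplements, and start 50 ng/mL neuregulin-1β in half the wells of each line. All wells should be fed together until the chosen day.

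The lysates should be probed for phospho-ERBB4, total ERBB4 and a loading control, with phosphorylated EGFR, ERBB2, ERBB3, AKT and ERK as corroboration. Each phospho/total ratio is divided by that of the matching wild type in the same medium. Total receptor should also be shown, since it may shift.

Alongside, she should seed 2,000 cells per well in 96-well plates, apply the same media, and express final over day 0 viability relative to wild type.

Reproducibly higher phosphorylation would make the allele activating, ideally with faster growth. No fold threshold is established. If S303F fails to separate, a negative says nothing. If only her allele fails, she should try IL3-deprived Ba/F3 cells, because activity often shows in one model alone.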